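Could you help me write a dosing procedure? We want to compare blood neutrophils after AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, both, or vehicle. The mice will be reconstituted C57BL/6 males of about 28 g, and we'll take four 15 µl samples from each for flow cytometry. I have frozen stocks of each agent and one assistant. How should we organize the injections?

Repeated bleeding is the usual concern, but 60 µl in total is modest for mice of that size. The open question lies in the group that gets two treatments. Evidence that each is tolerated singly leaves their joint effect untested, and convenience tends to make people give them together.

For you, that would mean pooling the stocks, and possibly losing the very group that the comparison depends on. At these doses, simultaneous AMD3100 and CXCL1 can cause rapid death, including in wild-type mice. It is unexplained, and labs' results don't all agree, so your schedule needs its own check.

Write it as AMD3100 at minus 20 minutes and intravenous CXCL1 at zero, never premixed or back to back. Mice have tolerated this. Every animal gets both injections, with vehicle replacing any omitted agent. Begin with a few mice and agreed humane endpoints, have your assistant watch constantly after time zero, and stop to rethink if they look distressed. Sample before any dosing and at one, two and three hours. Expect around eightfold from either agent and 10- to 14-fold from the pair, so start by diluting the combination samples about twice as much.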